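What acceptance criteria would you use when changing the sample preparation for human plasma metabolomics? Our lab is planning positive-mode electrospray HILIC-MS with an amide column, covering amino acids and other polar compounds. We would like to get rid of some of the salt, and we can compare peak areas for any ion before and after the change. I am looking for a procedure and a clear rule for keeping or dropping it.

Set one criterion for sodium removal and another for target signal, and never demand that every sodium adduct decline. Cation exchange makes the sodium cluster peak more than ten times smaller in this system, but it makes [M+2Na−H]⁺ larger for most amino acids eluting after sodium. The likely explanation is that ionization recovers by more than enough to offset the scarcer sodium. Adducts of the early eluters phenylalanine, leucine and tryptophan fall, and valine's shows no clear change.

Look over your panel first. Choline and 1-methylnicotinamide nearly vanish with this cleanup, and arginine can drop by about half. Caffeine, theophylline, pantothenic acid and some long-chain acylcarnitines also decrease. Measure those after precipitation alone. For most other polar metabolites, do the following.

1. Combine 100 µL of plasma with 300 µL of cold acetonitrile, and pellet the protein.
2. Run the supernatant through 30 mg Oasis MCX, conditioned beforehand with methanol and water. Retain the flow-through.
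3. Elute first with 500 µL of methanol and next with 500 µL of 1:1 methanol:water. Each needs 0.0125% ammonium hydroxide.
4. Evaporate the three pooled fractions and reconstitute with 100 µL of 90% acetonitrile.
5. Process an extraction blank, so that early plasticizer peaks aren't mistaken for metabolites.
6. Verify linearity ahead of quantification, for instance with at least five of eight spiked levels inside ±15% of nominal, because sodium adduct responses can level off.
7. Map suppression by post-column infusion of labelled analytes during extract and solvent blank runs. It appears as negative values when you plot 100 × (extract signal / blank signal) − 100 versus time for each protonated ion.

Your removal criterion is a shrunken sodium formate band at m/z 226.95. Your benefit criterion is higher absolute target signal, with [M+H]⁺ and [M+2Na−H]⁺ each evaluated on its own. Accept the cleanup for the targets that gain, including those whose sodium adducts go up.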